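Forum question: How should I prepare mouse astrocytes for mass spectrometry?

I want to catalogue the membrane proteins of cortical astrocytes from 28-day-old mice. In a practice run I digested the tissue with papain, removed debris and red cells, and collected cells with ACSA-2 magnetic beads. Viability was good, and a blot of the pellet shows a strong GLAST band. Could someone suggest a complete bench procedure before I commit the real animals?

Best answer: Add an anti-O4 depletion ahead of your ACSA-2 labelling. At this age your present preparation may be only about 60% astrocytes, with oligodendroglia making up a third, and their proteins would enter your catalogue. A GLAST band cannot rule that out.

These cells survive debris removal and probably bind the beads because some carry ATP1B2, the ACSA-2 antigen. Another column would then simply catch them again. With depletion, plan on roughly 85% astrocytes and around 6% O4-positive cells.

The amounts below are typical for up to ten million cells, but check your datasheets. Work in cold PBS with 0.5% BSA, incubate at 2–8°C, and make each spin 300 × g for 10 minutes.

1. Clear debris and red cells as usual, then block Fc receptors for 10 minutes.
2. Incubate for 15 minutes with the recommended dose of anti-O4 beads. Wash, spin and resuspend in 500 µL.
3. Apply to a rinsed MS column on the magnet and wash three times with 500 µL. **Save the flow-through and washes, which contain your astrocytes.** ACSA-2 beads added before this point would trap them in the column.
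4. Spin the saved cells and incubate for 15 minutes with 10 µL ACSA-2 beads in 100 µL total. Wash, spin and resuspend in 500 µL.
5. Apply to a fresh column, wash as above, and elute in 1 mL off the magnet. Repeat on another column.
6. Set aside cells for ACSA-2, O4 and viability staining. Wash the BSA out of the remainder before pelleting and lysing for mass spectrometry.

The purity estimates have little evidence behind them, so first split a suspension and compare purity and yield with and without depletion. If well over 5–10% of live single cells remain O4-positive, titrate the beads or deplete twice. Even then, regard myelin and microglial proteins as possible carry-over.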